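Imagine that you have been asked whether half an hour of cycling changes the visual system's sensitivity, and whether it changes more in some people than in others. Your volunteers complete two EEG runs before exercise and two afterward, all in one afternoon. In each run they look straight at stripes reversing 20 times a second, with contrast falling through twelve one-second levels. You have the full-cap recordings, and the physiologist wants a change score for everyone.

The response to a centrally viewed grating is usually concentrated at Oz, whereas much of the background EEG is shared across the back of the head. That difference matters here because a change score inherits the errors of two thresholds.

What happens if you reference to the whole-head average? You keep the response, but you also keep most of that background, and you may import muscle activity from far away. Subtract nearby electrodes and you lose some response but potentially a much larger share of the noise. The microvolts go down while detectability goes up.

So begin by mending bad channels, which weigh heavily in a small reference, and inspect an average-referenced map for a compact peak near Oz. Now comes the important move. Average Oz, O1, O2, POz and Iz, and subtract that waveform from every electrode. Have we destroyed Oz by including it? No, we have four fifths of Oz's difference from its neighbors' mean. That is roughly a Laplacian, and the four fifths drops out of the z-score.

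Next, average trials in time at each level and Fourier transform them. Take the 20 Hz amplitude, subtract the mean of the bins from 13 to 18 and 22 to 27 Hz, and divide by those bins' standard deviation. That is z. For each person and condition, keep the single electrode with the best mean z over the six strongest contrasts. Don't average the five waveforms, or you will get zero. Walk toward weaker contrasts and mark the last nonsignificant level with at least three of its four predecessors above 2.33. That is your threshold.

The evidence here is thin, and the benefit may vanish with broad or lateralized responses or independent electrode noise. So repeat with the whole-head average, comparing z-scores, failures and ICC(3,1) between baseline runs, and bootstrap volunteers for intervals on the differences. Finally, subtract before from after, judge each change against baseline repeatability, and remember that a perceptual interpretation needs behavioral evidence.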